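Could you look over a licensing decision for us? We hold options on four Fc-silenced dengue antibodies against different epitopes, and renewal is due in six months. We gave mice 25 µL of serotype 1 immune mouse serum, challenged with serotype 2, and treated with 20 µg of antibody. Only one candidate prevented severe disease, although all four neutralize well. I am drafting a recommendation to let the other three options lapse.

Keep them until you have tested against human serum. Its enhancing antibodies differ from those of mice, so your three failures might protect.

Obtain primary-infection sera from at least two donors, excluding serotype 2. Pilot each volume, repeat your controlled experiment with all four candidates, and let those outcomes determine renewal. Alongside, measure how far each candidate reduces K562 infection enhanced by the same sera. Between epitopes, that predicts rescue better than neutralization or avidity.

Compare donors before committing, because the evidence is modest and neither model is clinically validated.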